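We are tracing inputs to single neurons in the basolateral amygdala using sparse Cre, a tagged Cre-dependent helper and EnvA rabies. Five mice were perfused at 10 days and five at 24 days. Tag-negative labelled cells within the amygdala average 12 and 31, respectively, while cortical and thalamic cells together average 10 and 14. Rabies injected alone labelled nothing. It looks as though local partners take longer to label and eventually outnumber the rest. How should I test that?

First add several helper-plus-rabies mice without Cre at each survival time, matching batches, doses, coordinates and sampling. Your rabies-only test checks pseudotyping, but it cannot reveal TVA leaking from the helper. That leak lets rabies directly enter nearby cells that never stain for the tag. Their labelling accumulates over time and can rival a single starter's local inputs, so it could produce your whole trend.

Confirm that the controls have no cortical or thalamic cells, then subtract from local counts only. With B10 and B24 as the mean local control counts, your ratios become (12 − B10)/10 and (31 − B24)/14. Bootstrap experimental and control animals for an approximate interval on the difference, without log transformation.

Next, recalculate each brain as (local count − highest control count at that time)/distant count. If its local count does not exceed that control, retain it and report it as indistinguishable from background.

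Report raw, control and corrected values. Claim a local majority at 24 days only if it survives the harsher subtraction, remembering that a few controls do not set an absolute ceiling.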